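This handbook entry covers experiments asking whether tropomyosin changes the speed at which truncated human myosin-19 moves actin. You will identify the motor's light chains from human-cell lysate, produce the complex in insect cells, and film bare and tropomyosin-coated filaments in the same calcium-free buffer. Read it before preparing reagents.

1. Perform pulldowns in 1 mM EGTA and 1 mM calcium against IQ-free controls, accepting hits from either. Heavily washed EGTA samples enrich RLC12B but overlook calmodulin.
2. Coexpress both chains, since both bind the lever arm.
3. Add 4 µM calmodulin to the EGTA gliding buffer. Without it, even coexpressed motor moves bare actin at about one-third speed, spoiling your reference.
4. Withhold extra RLC12B and calcium, because each slows the calmodulin-supplemented motor.
5. Film both filament types in this buffer, so that tropomyosin is the only variable.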